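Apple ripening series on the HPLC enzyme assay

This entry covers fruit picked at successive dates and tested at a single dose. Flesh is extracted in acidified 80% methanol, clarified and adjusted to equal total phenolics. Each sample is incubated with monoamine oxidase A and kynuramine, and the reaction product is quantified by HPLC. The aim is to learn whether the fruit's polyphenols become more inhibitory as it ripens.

The usual practice is to read differences in product formation as differences in polyphenol potency, but this overlooks thaumatin-like protein carried through the extraction. That fraction also inhibits the enzyme, and it acts during incubation, before HPLC separates anything.

1. Screen each picking date by reducing 15% SDS-PAGE, using extract from 20–35 mg of flesh. A Coomassie band around 33 kDa reveals protein that clarification missed.

2. Fractionate positive samples on Superdex 75 under non-denaturing conditions, so that the protein can still be assayed. Expect it at roughly 0.6 column volumes.

3. Collect beyond 1.3 volumes, because the resin holds polyphenols back. Recover the remainder with 1 mL of 1 M NaOH, neutralising promptly to limit degradation.

4. Check that the phenolic pools lack the band, then remeasure and equalise their phenolics, because recovery may vary.

5. Incubate crude, protein and phenolic samples separately, with matched blanks to account for buffer effects. Compare dates using the protein-free pools, since effects may not add and subtraction could mislead.

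Evidence is limited to one cultivar in vitro, and protein-bound phenolics may contribute, so repeat these checks for each variety.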